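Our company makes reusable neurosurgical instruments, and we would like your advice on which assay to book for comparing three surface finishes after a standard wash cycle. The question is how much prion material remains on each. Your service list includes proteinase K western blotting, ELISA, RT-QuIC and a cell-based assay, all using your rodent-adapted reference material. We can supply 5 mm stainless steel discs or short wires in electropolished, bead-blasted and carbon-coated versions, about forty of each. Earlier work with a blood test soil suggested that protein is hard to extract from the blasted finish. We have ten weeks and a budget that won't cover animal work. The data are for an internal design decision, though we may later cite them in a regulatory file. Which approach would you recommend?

I would book RT-QuIC, run directly on the wires. It is sensitive enough to detect what remains after washing, fits your timescale and needs no extraction. That matters because western blotting and ELISA normally measure what can be removed from the surface, so the blasted finish could look cleanest simply because it holds on to protein. Wires also suit the plate format better, as discs can obstruct the fluorescence reading, but check that their finish and roughness match your instruments.

Spend the first two or three weeks on a pilot, using about eight wires per finish. This should establish whether any finish, particularly the carbon coating, inhibits the reaction or triggers false positives, and whether washed wires give a measurable signal. Rinse well, because detergent residue can interfere.

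For the main study, I would allocate twelve wires per finish to contamination, drying and washing, spread over three independent runs. Use another fifteen for an unwashed standard curve, with five tenfold dilutions in triplicate, and five as washed controls coated with normal brain. Keep drying time fixed, since it strongly affects removal. Compare the proportion positive and time to threshold against each finish's own curve. This should reveal differences of roughly tenfold or more, but may not separate close competitors. Each wire gives only one reaction, so send spares if you can.

If all washed wires are negative, use a heavier challenge or a shortened wash. If a finish interferes, the cell-based assay is the best alternative, as cells can be exposed directly to the steel. It is also a useful confirmation for your best two finishes because it measures infectivity, though it needs a compatible strain, extra pieces and several more weeks.

For a later regulatory file, agree the protocol and analysis beforehand, and describe the results as residual seeding activity of a rodent-adapted strain. They would be supporting evidence, and a prion decontamination claim would probably need infectivity data and a human-relevant strain.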